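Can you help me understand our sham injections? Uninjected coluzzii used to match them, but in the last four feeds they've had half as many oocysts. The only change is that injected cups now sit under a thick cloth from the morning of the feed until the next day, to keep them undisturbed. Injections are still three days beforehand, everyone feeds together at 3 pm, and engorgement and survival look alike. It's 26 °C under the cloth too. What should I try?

My best bet is the darkness under the cloth, so give every cup the same lighting. The gap appeared when the cloth did, and your uninjected mosquitoes are now the only ones in the light around the feed. Compare with earlier runs too. I'd expect that the shams rose rather than the uninjected fell, although variation between feeds may blur this.

These are the explanations I'd consider, likeliest first.

1. Darkness is making the covered mosquitoes more permissive. Keeping coluzzii dark from a few hours before an afternoon feed until the next morning can raise P. falciparum oocyst prevalence and counts, even when everyone feeds together and takes similar meals. The mechanism is unknown and the effect may vary between colonies, so check it in yours as below. For routine feeds, cover all cups or none, on the same schedule. Covering all should give the better infections.
2. The cloth is sheltering them. Even at the same temperature, it can hold humidity and block draughts and disturbance while ookinetes develop. Log humidity in both positions, and move all cups away from vents and traffic.
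3. Covered females are taking or retaining more blood. Similar engorgement by eye can hide differences in meal size, which a haemoglobin assay on about ten freshly fed females per group would reveal. If so, match their conditions and starvation time before feeding.

The injection itself is a less likely cause, since the groups used to match.

At the next feed, run sham and uninjected mosquitoes both covered and uncovered, all from one batch and on the same blood. Use two cups per combination, aim for 30 to 50 guts per combination, and count blind. If oocysts follow the cloth regardless of injection, you have your answer, and a second feed will confirm it. To separate darkness from shelter, add cups under a clear cover with similar ventilation.

If shams stay higher under both conditions, look at injection handling, including anaesthesia, buffer and recovery, and add a group that is anaesthetised but not injected.

Your last four feeds should still be usable for comparing injected groups with shams, because they shared the cloth. Avoid using the uninjected cups as their baseline.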